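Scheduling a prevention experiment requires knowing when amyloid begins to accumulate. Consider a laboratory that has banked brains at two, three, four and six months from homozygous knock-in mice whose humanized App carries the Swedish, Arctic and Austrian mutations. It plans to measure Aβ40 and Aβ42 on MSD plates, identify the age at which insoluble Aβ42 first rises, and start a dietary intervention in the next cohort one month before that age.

An apparent age of onset depends on the assay's lower limit. An insensitive kit misses the earliest accumulation, and the intervention then starts too late. The schedule thus rests on choosing the detection antibody well.

It is tempting to reject 4G8 because its epitope contains the Arctic site, whereas that of 6E10 does not. Yet antibodies can tolerate substitutions, and the detection limit also reflects background, access to the epitope and the mixture of peptide forms. In young homozygous Arctic brain, the reported advantage belongs to 4G8, so it is the sensible default. The claim is thinly documented and may not hold at every age, which is why the procedure includes a direct check.

1. Separate a Tris-buffered saline homogenate at 100,000 g for one hour. Retain the soluble fraction and solubilize the pellet in 5 M guanidine for three hours.
2. Prepare pools for each age and fraction, and divide them between the two kits.
3. Titrate from undiluted soluble material and from 1:20 pellet extract, going further for older tissue. Standards must contain equal guanidine, or 250 mM at 1:20.
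4. Adopt the kit that quantifies the youngest pools at the greatest dilution with satisfactory linearity and spike recovery. Evaluate the two peptides independently, and confirm performance in the older pools.
5. Measure all animals with that kit, distributing ages across plates.
6. Plot insoluble Aβ42 relative to the youngest group, together with Aβ42/Aβ40. Schedule the diet one month before the first sustained rise. If the youngest samples are unquantifiable, the rise may have begun earlier than it appears.

These relative measures tolerate a constant under-reading of mutant peptide. Defining onset as the age when knock-ins exceed wild-type mice does not, because their peptides may be detected unequally. That comparison requires synthetic calibrators matched to each genotype.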